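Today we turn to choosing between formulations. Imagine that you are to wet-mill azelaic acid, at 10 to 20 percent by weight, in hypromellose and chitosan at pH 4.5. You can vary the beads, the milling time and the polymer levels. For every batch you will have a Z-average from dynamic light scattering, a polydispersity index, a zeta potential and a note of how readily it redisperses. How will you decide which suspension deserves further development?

Most people pick the smallest, steadiest particles, and that can mean picking a batch full of micron-sized needles. Light scattering mostly describes the nanoparticle majority, and all four of your measures can look respectable while needles grow. Batches under roughly 400 nm usually have them on leaving the mill. Store the samples warm, and coarser ones fail as well.

Why? Perhaps it is Ostwald ripening, with small particles dissolving to feed big crystals. Perhaps drug dissolves in the heat and comes out on cooling. Small zirconia beads grind both finer and hotter, so we can't simply blame size.

Start, then, by milling gently. Replace an hour on 0.1–0.2 mm zirconia with 240 minutes on 0.45–0.55 mm polystyrene, at 4000 rpm, cooling throughout. You get larger, less uniform particles, sometimes about a micron, but you stay free of needles for ten days at room temperature. Some batches still fail at 40 °C.

Use 3.0% hypromellose rather than 1.5%, though its own contribution is hard to isolate, and it won't save zirconia milling at 20% drug. Add 0.1–0.3% chitosan, choosing 0.3% at that top loading, where 0.1% can fail in the warm.

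Now for the step that matters most: put every batch under an optical microscope. Do it fresh, and again after ten days sealed at room temperature and at 40 °C. Redisperse, spread a thin, undiluted film, seal the slide, and look at 200× and 500×. Keep unmilled suspension and your day-zero pictures beside you, so that you can tell leftovers from new growth.

If you see needles longer than 2 µm, the batch is out, whatever its readings. If you see none, keep checking through longer storage, since ten days is no shelf life. Then rank those survivors by size drift and redispersibility.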